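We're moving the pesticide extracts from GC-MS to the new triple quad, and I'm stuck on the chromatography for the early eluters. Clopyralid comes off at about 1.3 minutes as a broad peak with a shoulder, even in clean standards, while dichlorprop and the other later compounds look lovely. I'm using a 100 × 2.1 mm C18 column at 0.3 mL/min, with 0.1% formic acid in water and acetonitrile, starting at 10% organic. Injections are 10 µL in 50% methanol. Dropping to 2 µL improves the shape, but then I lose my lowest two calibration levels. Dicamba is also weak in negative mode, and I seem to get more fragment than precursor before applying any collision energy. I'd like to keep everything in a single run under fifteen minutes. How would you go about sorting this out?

Your injection solvent is too strong for clopyralid, as the improvement at 2 µL shows. Dicamba has a separate problem: it readily loses carbon dioxide in the source. I'd work in this order:

- Make standards and extracts up in 0.1% aqueous formic acid with no more than 5% methanol, and inject 10 µL. For a quick test, dilute a standard fivefold with acidified water and compare 10 µL against 2 µL of the original. Check that the late eluters stay dissolved.
- Start at 5% acetonitrile, hold for one minute, ramp to 95% at nine minutes, hold until 10.5, and re-equilibrate until 14.5.
- Tee dicamba into the mobile phase and lower the cone or declustering voltage, then the desolvation temperature, watching m/z 219. Use 219 to 175, with 221 to 177 for confirmation. If the fragment still dominates, try 175 to 145.
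- If dicamba remains weak, try 0.01% formic acid, which often improves negative-mode response. Recheck clopyralid, as its retention may fall.

If you can't evaporate the extracts, dilute them fivefold and try 50 µL, provided your loop allows it. Should clopyralid still elute too early, use an aqueous-compatible C18 starting at 2% organic. Finally, check suppression with a spiked extract, and skip any methylation left over from the GC method, since you now want the free acids.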